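An assay of cell extract is supposed to reveal whether a gene makes a working enzyme. With catechol dioxygenase, freezing or refrigerating the extract can drain the activity, for unknown reasons, so the gene is wrongly rejected. The general point is that cold can damage the very function it is meant to preserve.

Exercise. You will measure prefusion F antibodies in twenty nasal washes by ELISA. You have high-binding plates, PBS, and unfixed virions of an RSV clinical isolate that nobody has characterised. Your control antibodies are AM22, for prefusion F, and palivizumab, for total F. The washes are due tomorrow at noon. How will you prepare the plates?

Solution. Preparing ahead means storing something whose shape matters, and a shape may tolerate fewer temperatures than the material carrying it. The virions are your extract, and prefusion F is their activity. If it decays, the washes will probably seem poorer in antibody than they are.

Many RSV isolates are less stable at 4 °C than at 20 °C, and a day in the refrigerator can remove much of the prefusion signal with total F unaltered. So, although enzyme extracts are prepared cold, begin here at 20 °C. Coat tomorrow morning in PBS, trying one to two hours, then block and use immediately, with both controls on every plate. Refrigerate only after showing that this isolate tolerates the whole intended hold.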